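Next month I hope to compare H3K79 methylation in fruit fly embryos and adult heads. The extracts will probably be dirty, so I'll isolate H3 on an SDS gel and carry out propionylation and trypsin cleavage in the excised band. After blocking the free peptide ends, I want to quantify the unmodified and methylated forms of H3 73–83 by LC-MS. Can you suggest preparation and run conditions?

Pay closest attention to blocking the ends with phenyl isocyanate (PIC). It is tempting to copy the conditions for solution digests, 1% for an hour, but propionylated histone peptides from gels come through that treatment with an appreciable fraction still free. You would lose signal from the very peaks you need, and could least afford it for the rarer K79 states. Your fly H3 is a gel-extracted histone, so go directly to 5% for an hour and a half.

**Recover the digest.** Soak the pieces in 50% acetonitrile, then in 100%, and combine the extracts. Formic acid must stay out, as PIC needs the amines in their unprotonated state.

**Buffer it.** Concentrate to under 3 µl and add enough water to make 9 µl. One microliter of 1 M triethylammonium bicarbonate then gives 10 µl at pH 8.5.

**Label it.** PIC is toxic to breathe, so work in the fume hood. Make the 5% (v/v) solution fresh from 95 µl of acetonitrile and 5 µl of PIC. Put 3 µl in every tube and leave the tubes at 37 °C for 90 minutes. Follow with 8 µl of 1% trifluoroacetic acid and a desalting step.

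**Separate the forms.** With 80% acetonitrile and 0.1% formic acid as solvent B, ramp from 10% to 45% B in 50 minutes. This is especially useful for you, because labeled H3 73–83 forms separate better this way than over 0–35%.

**Analyze the runs.** The stronger treatment labels more peptide but may leave a remainder. Enter PIC as a variable N-terminal modification of +119.0371 Da, since a fixed setting would hide that remainder. Divide the labeled area for each K79 state by the sum for all the states.

Give embryos and heads the same fresh 5% PIC treatment, and compare those proportions.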